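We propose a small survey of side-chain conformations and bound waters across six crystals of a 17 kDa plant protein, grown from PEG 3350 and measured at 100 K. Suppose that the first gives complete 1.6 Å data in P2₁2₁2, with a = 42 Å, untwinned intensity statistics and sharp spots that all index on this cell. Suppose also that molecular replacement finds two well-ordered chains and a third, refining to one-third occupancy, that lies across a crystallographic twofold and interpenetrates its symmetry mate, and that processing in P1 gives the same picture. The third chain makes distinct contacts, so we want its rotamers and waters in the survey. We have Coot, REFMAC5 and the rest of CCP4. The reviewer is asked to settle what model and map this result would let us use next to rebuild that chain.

The overlap might mean that the symmetry or cell is wrong. However, P1 processing reproduces it, the statistics give no sign of twinning, and no unindexed spots suggest a larger cell. The sensible reading is static disorder, with each site holding one orientation or the other, and perhaps neither in about a third of cells. The interpenetrating copies need never coexist, so the model remains two full chains and one at one-third occupancy in P2₁2₁2.

Diffraction averages over those cells, so the ordinary 2mFo−DFc map superimposes both orientations. A side chain could be built into its mate's density, or a water into its mate's carbonyl. Omitting the third chain in P2₁2₁2 does not help, since symmetry removes both copies and both return in the difference map.

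The two contributions do add linearly in the structure factors, however, so one can be subtracted. If data and model are expanded to P1, one orientation can be deleted while its overlapping mate stays in Fc. The mFo−DFc map should then show mainly the deleted copy, at about one-third strength. This adds no information, and any error in the retained mate, including its unmodelled waters, will leak into that map. Refining the incomplete P1 model would also let the mate drift into the vacated density.

The recommendation is therefore to rebuild in Coot against that single-copy difference map, calculated with zero refinement cycles in REFMAC5. Each rebuilt chain should return to P2₁2₁2 for refinement, with clashes against its mate excluded, before the mate and map are regenerated. A rotamer or water should enter the survey only if it reappears after omission from both copies and refinement, and cannot equally be assigned to the other orientation. Confidence is high in the disorder model and moderate that most ordered side chains can be recovered. Waters are doubtful, since each contributes only about three electrons, and their absence should be scored as undetermined.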